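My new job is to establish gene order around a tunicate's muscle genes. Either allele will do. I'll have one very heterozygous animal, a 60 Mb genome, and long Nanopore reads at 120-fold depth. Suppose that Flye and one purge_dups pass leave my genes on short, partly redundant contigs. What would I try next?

I'm asking for one path through data that describe two. Reconstruction tends to stop where alternatives split, and erasing one afterwards doesn't make it resume. Divergent alleles could therefore separate neighbouring genes onto different contigs, and I'd miss their linkage however often I purged.

So I'd change what Flye receives. I'd align reads to the full assembly, including the flagged allelic duplicates, with LAST and last-split. Reads assigned to those haplotigs would go, while all others, including unaligned reads, would enter a fresh assembly. I'd repeat until purge_dups flagged nothing, resetting its cutoffs as filtered regions fell to about half depth.

The final round isn't automatically best. I'd save them all, exclude any with appreciably lower BUSCO completeness, and read gene order from the one that best combined long contigs with few duplicated BUSCO genes.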